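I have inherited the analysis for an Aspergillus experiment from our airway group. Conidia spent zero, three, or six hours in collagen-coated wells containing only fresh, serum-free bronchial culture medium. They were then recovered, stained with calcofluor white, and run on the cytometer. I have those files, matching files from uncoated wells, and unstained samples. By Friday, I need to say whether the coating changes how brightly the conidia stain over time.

Do I need anything beyond the matched controls? I would if epithelial cells were present and dimness were being read as uptake. Coculture can leave external conidia faint, and I would then need membrane-labeled confocal stacks to locate them.

These wells contain no host cells, though, and staining itself is what I am measuring. The uncoated wells are the right reference. I will gate single conidia, check background against the unstained samples, and compare median fluorescence between coated and uncoated wells at each time, keeping the analysis settings identical.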